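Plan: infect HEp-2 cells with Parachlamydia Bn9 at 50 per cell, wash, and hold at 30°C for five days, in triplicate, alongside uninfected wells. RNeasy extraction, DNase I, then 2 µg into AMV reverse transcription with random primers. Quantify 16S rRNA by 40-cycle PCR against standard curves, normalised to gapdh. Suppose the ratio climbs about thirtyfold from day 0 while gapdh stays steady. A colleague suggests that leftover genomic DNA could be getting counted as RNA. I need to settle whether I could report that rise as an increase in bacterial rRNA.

Leftover DNA deserves a look, because the 16S gene has no intron to distinguish it from cDNA, and multiplying bacteria would make DNA rise alongside RNA. So I'll follow both through the steps. The wash removes loose inoculum, while attached bacteria contribute to a legitimate day 0 baseline. The RNeasy silica retains some DNA but favours RNA, and DNase I then cuts most of what remains. Random primers and AMV enzyme can copy DNA too, but they won't amplify it appreciably. Forty cycles may reveal a trace of DNA, although a late signal contributes little on a standard curve.

How much would have to survive? A bacterium carries only a few 16S genes, against roughly hundreds to thousands of ribosomes. Even if purification and digestion together removed only 99% of the DNA, I'd roughly estimate its share at well below 1%, allowing for inefficient reverse transcription. To create a thirtyfold rise from unchanged RNA, DNA would have to supply about 97% of the final signal. That is implausible here. Human gapdh pseudogenes could also amplify, but against an abundant message after DNase they should add little.

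I also wonder about the DNase step itself, since heating with its divalent cations can fragment RNA, and carried-over enzyme can attack cDNA. Either could lower the yield, but identically handled samples should suffer similarly, and steady gapdh argues against a large difference between days.

I would report the result as an approximately thirtyfold increase in bacterial 16S rRNA relative to host gapdh. I'd answer my colleague with no-reverse-transcriptase reactions on the day 0 and day 5 extracts, where a lag of about seven cycles or more puts DNA below roughly 1%. I wouldn't translate the rise into thirty times as many bacteria, because ribosome content per bacterium also changes as they become active.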